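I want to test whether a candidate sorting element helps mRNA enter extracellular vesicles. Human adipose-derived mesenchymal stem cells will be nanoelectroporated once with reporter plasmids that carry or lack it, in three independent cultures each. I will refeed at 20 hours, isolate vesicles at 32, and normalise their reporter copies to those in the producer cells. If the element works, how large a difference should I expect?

Unequal transfection is the obvious concern, but normalising to cellular copies largely deals with it. More troubling is that two responses to one jolt will be compared only near their end. Differences that are plain at the height of a process can shrink as it winds down. On a cut Arabidopsis stem, one bud may suppress another and then stop growing, for unknown reasons, so that the loser catches up and final lengths conceal the contest.

Your two constructs are the buds, and hours 20–32 are the final lengths. Nothing need catch up here, because both signals may simply sink towards background. I can't predict the element's effect, but I would expect low counts in both groups, and you might dismiss an element that works.

After nanoelectroporation of these cells, export shows no delay at four-hour resolution. Vesicle and cellular mRNA both crest around 8 hours, and particle output around 12. Vesicle mRNA then falls steeply while the other two are still high, probably as the poration response subsides. Save and replace the medium at four-hour intervals from the pulse through 32 hours, for both constructs. Measure particles and DNase-resistant transcript copies in every fraction. Then compare total copies divided by total particles over one shared window that covers both loading peaks, provisionally 0–12 hours, still normalising to cellular copies, now measured in parallel wells lysed within that window.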